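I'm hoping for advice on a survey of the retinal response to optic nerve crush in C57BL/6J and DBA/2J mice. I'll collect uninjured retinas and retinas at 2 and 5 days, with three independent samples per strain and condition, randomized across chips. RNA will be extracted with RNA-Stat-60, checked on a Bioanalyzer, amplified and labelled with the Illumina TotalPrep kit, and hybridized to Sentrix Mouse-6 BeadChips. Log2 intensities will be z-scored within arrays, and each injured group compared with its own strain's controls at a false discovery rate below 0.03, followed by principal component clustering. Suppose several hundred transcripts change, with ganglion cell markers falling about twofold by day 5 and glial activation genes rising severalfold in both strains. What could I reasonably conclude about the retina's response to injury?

Following the RNA from retina to final number, I see little that could manufacture this pattern. Extraction and amplification recover some transcripts better than others, and probes differ in efficiency, but each transcript is compared with itself under the same protocol, so those biases largely cancel. DBA/2J sequence variants can weaken probe binding, but your within-strain comparisons handle that too. Background and saturation mostly compress changes.

Z-scoring could mislead if injury shifted much of the intensity distribution. Several hundred changes among tens of thousands of probes should barely move it, and would not drive ganglion cell markers down twofold while raising glial genes severalfold. Just calculate fold changes on the log2 intensity scale, since z-score differences have different units.

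The remaining limit arises at homogenization, when you lose track of which cells supplied the RNA. Ganglion cells are only around 1% of retinal cells, so their specific markers remain informative, but changes in widely expressed genes will be diluted. A halving of those markers could reflect reduced expression, cell loss or both. By day 5, downregulation is probably substantial and death is under way.

You could reasonably conclude that crush produces a real transcriptional response in both strains, with a declining ganglion cell expression programme and reactive gliosis by day 5. Principal component clustering would summarize that response. To say how many ganglion cells died you would need cell counts, and to claim that the strains respond differently you would need a strain-by-injury test.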